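A yeast biologist who sees α-synuclein form spots when sphingolipid synthesis is disrupted, while soluble fluorescent protein stays diffuse, naturally assumes that α-synuclein is special. But anchor the fluorescent protein to the membrane, and it forms spots too. These cells mishandle membrane cargo generally. The soluble control removed the ordinary burden along with the protein's identity.

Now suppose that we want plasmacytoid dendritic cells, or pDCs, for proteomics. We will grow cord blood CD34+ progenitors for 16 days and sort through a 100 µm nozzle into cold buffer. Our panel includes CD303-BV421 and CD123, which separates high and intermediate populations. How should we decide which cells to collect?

We must separate recognition from the mere presence of a reagent, and leaving the reagent out credits recognition with both. A fluorescence-minus-one tube, like that soluble protein, never poses the general challenge: it has no CD303 antibody to stick. In these cultures, much of the intermediate cells' staining can be nonspecific, probably through the Fc receptor CD64, even after a conventional Fc block. Our proteome could come largely from the wrong cells.

Unlike the yeast biologist, we can suppress our background. Human IgG combined with a commercial Fc blocker nearly abolishes it, while CD123-high cells keep their CD303. Start with 2.5 µL each of IgG and TruStain FcX in 50 µL, titrating the IgG. Wait 15 minutes at room temperature, stain without washing, and collect the CD123-high cells that remain CD303-positive.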